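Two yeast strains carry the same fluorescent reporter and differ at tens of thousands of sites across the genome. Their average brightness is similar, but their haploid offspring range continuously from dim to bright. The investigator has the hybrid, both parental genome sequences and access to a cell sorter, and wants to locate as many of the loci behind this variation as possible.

Intercross before sorting. After one meiosis, neighboring alleles usually travel together, so opposing effects cancel, and repeated sorting acts mainly on their sum. Further recombination exposes more loci and locates them more precisely.

Sporulate the hybrid, then complete two rounds of random bulk mating and sporulation, keeping populations large and unselected. Only then sort and sequence both 5% tails. If time is short, sacrifice repeat sorts before a meiosis.

Evidence for cancellation is indirect and laboratories report mixed results, so compare your map with one from first-generation spores at the same false discovery rate.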